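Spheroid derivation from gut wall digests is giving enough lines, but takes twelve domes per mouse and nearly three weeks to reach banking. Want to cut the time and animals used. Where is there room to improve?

I'd improve the first seeding to save mice, then passage earlier and bank sooner to save time. Try these in order:

- For adult mouse small intestine, replace the initial domes, which often yield nothing. Seed in liquid medium onto set Matrigel, allow an hour at 37°C for attachment, remove the liquid and cover with more gel. Attachment may activate quiescent founders, though that is unproven. Passage into ordinary domes.
- Split at three to four days after cysts establish, before they darken. Passaging fragments at 1:3 to 1:4 gives faster recovery than single cells.
- Freeze a few vials at passage two, at one or two full domes each, and expand only the lines you need. Test thaw one before discarding the culture.
- Concentrate the digest into four to six wells if cysts are sparse. If stroma crowds them, preplate on plastic for 30 to 60 minutes and seed the unattached cells, checking that founders aren't lost too.
- Add 10 µM Y-27632 for two days after plating and splitting, if you don't already.
- Try 50% L-WRN conditioned medium or 1 µM PGE2 if growth remains slow. Both promote cysts from ordinary crypts too, so recheck identity in your standard medium.

You can also save mice by getting more from each one. Use more of each intestine, keeping regions separate, thaw stocks for pilots, and take tissue from colleagues' scheduled culls. Keep enough independent donors, since lines from one mouse count as one biological replicate.

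Split your next two or three digests between the current and revised protocols, and compare cyst yield, days to banking and recovery after thawing.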